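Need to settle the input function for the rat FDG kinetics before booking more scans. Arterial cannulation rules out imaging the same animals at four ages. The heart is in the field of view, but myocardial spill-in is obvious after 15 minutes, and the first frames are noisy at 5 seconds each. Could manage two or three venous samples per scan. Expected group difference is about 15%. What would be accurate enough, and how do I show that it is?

I'll use a left ventricular image-derived input, corrected for spill-in and anchored to late venous samples, with Patlak Ki as the endpoint. Ki depends on the input's area much more than its peak shape, so this should resolve 15%. I wouldn't trust the individual rate constants to that level.

1. I'll inject by pump over 30 to 60 seconds, use 10-second early frames and fit a smooth curve, with a small cavity region and a separate myocardial one.

2. I'll sample at about 20, 40 and 60 minutes, when venous and arterial FDG are close, away from the injection site. I need plasma counts, glucose and a counter cross-calibrated to the scanner, with consistent fasting, anesthesia and temperature.

3. I'll fit both heart curves as mixtures of blood and myocardium, constrained by the samples, and convert whole blood to plasma with a time-dependent ratio. Simple scaling won't remove spill-in that grows with time. Each scan needs its own fit, or heart growth could masquerade as an age effect.

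4. For validation, I'll cannulate six to eight separate rats covering both groups and the youngest and oldest ages, collecting arterial, venous and image data together. Then I'll compare input area and Ki by Bland-Altman analysis. My preset targets are Ki bias within about 5%, an SD of differences under 10%, and no evident shift with age or group. That shift matters most, since a shared proportional bias cancels.

If the correction proves unstable, I'll join the first few minutes of the recovery-corrected heart curve to a tail fitted through the venous samples. The next fallback is a population curve from the cannulated rats, scaled to those samples and tested leave-one-out.

The validation scans get booked first, because their scatter helps set the group size. For 80% power to detect 15% at one age, I need about nine rats per group if total variability is 10%, or seventeen if it is 15%, plus spares for attrition.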